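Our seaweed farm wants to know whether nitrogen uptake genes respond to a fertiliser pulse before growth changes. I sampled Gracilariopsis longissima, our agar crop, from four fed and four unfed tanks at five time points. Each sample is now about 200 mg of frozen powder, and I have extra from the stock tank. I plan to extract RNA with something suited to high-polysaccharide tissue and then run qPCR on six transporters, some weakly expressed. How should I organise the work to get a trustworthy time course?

A rushed time course could show weak transporters as switched off, or as fluctuating, when the real cause is scarce or degraded RNA. That risk rises if you choose CTAB with lithium chloride, or a specialist kit, merely because the crop is high in polysaccharide. For an agar-producing red, fast guanidine lysis followed by a silica column tends to deliver upwards of four times as much as CTAB, and the RNA is usually less damaged. CTAB's strength is coping with phenolic-rich brown seaweeds. Your crop presents fewer such obstacles, so the extra handling probably just costs you RNA.

First, rehearse on three portions of one stock tank powder. Only a few agar species underpin this recommendation, and tissue condition may matter. An ordinary plant column kit will do, or you can proceed as follows.

1. Drop the frozen powder into 0.5 mL of 8 M guanidine hydrochloride containing 20 mM MES and 20 mM EDTA, and vortex at once for a minute.
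2. Give it five minutes at 15,000 g at room temperature, and keep the clear supernatant.
3. Mix that 1:1 with absolute ethanol, apply it to a silica RNA column and centrifuge for a minute at 8,000 g.
4. Repeat that spin for three washes, the first with 400 µL of 3 M sodium acetate and the next two with 500 µL of 70% ethanol each.
5. Centrifuge the empty column at 13,000 g for five minutes, then elute with 20 µL of water.
6. Apply DNase, because genomic DNA can mimic low expression.

Accept the procedure if it supplies enough for all assays with a 28S/18S ratio no lower than 1.0. Absorbance ratios should sit around 2, although they are unreliable below about 80 ng/µL.

Then extract the forty samples in batches that mix treatments and times. Reverse transcribe equal amounts, include controls without reverse transcriptase, and normalise to validated reference genes before comparing fed and unfed tanks.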